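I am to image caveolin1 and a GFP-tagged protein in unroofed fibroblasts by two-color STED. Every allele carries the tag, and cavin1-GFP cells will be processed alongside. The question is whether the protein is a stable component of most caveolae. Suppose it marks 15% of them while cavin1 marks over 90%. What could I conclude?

Competition from untagged protein is the obvious worry, but with every allele tagged there is none.

I would be reading membership from overlap, which credits a structure with its neighbors' contents whenever the two blur together. Caveolae often adjoin clathrin coats, so a clathrin protein can overlap up to about a fifth of them and pass randomization and membrane controls. Claiming a caveolar subset would therefore take clathrin as a third color and individual scoring.

But I am asked about most caveolae, and borrowed signal only raises the score. Removing it would take 15% further from a majority. I'll keep two colors, count spots with signal within 75 nm of the center, and report that the protein is not detectably retained on most caveolae in these membranes.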